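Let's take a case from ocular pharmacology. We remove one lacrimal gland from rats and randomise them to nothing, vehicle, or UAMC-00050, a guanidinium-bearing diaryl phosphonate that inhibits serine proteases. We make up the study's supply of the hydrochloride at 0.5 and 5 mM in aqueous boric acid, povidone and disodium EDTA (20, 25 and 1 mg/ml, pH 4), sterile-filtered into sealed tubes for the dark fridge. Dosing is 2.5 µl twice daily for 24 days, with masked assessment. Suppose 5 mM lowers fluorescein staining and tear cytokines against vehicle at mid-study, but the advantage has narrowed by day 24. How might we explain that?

Making one batch and refrigerating it is a practice built around small molecules that stay intact and dissolved in water, so it is fair to ask whether yours qualifies. A diaryl phosphonate is deliberately reactive, and losing an aryl group by hydrolysis would essentially inactivate it. Darkness would not prevent that. However, this hydrolysis is mainly driven by base, and you are storing it cold at pH 4. Boric acid is almost entirely un-ionised there, povidone is a poor nucleophile, the guanidinium stays protonated, and EDTA ties up catalytic metals. To explain the fading, a substantial share of the drug would have to disappear between mid-study and day 24, whereas I would expect only minor loss.

The practice also assumes solubility in the cold. A charged hydrochloride with povidone is reasonably placed, and if the tubes remain clear, progressive precipitation is unlikely.

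The model itself is much less static. After one gland is removed, the remaining glands can compensate and surgical inflammation subsides, while twice-daily vehicle provides some lubrication. All of this leaves less room for a drug advantage.

I would therefore read the narrowing as biological, most likely with the controls catching up, and check which arm moved. If vehicle and untreated rats both improved, that indicates compensation, while improvement with vehicle alone indicates lubrication. If the treated rats worsened, continuing dryness is probably driving damage through pathways the inhibitor doesn't block. HPLC of a leftover tube would cheaply confirm the dose, but degradation is not the leading explanation.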